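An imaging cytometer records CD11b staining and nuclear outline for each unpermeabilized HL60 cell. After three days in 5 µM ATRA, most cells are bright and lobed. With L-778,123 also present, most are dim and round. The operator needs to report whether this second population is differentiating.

Brightness requires gene expression plus membrane delivery, and lobes require differentiation plus nuclear remodeling. Continuous L-778,123 can remove both signals while differentiation continues, so measure the earlier step.

Compare Day 3 ITGAM, ITGB2 and JAML mRNAs by RT-qPCR against a stable reference. Induction resembling ATRA alone, well above untreated and drug-only cells, means that the program proceeds.

Since transcripts cannot prove function, also wash both agents from a parallel culture at 24 hours. Surface CD11b and respiratory burst should develop by Day 3, although the nuclei stay round.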